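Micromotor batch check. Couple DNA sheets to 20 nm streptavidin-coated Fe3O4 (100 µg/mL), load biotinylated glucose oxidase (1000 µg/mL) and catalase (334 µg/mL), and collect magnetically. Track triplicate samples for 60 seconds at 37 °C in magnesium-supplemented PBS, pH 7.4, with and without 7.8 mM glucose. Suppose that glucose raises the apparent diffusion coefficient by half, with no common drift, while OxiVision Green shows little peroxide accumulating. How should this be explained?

Your two observations fit together if glucose oxidase makes peroxide and the neighbouring catalase removes it almost as fast. The probe sees what accumulates, so a low signal is compatible with brisk turnover.

The Fe3O4 could also decompose peroxide and take some of the credit. However, it would need to rival catalase, which is among the fastest enzymes known, whereas protein-coated magnetite at pH 7.4 is slower by orders of magnitude per unit mass. You supply over three times as much catalase as iron oxide, so even if only a small percentage couples, the enzyme should dominate.

Bulk effects could also imitate propulsion, but convection would give a common drift, which you don't see. Glucose at 7.8 mM changes viscosity by less than 1%, and in the direction that slows diffusion, so it cannot explain a 50% rise.

I'd explain this as glucose-fuelled enhanced diffusion from a working oxidase and catalase cascade, with catalase keeping peroxide low and the iron oxide serving essentially as a magnetic handle. Local chemical gradients are the likely driver. Bubbles are unlikely because the cascade consumes oxygen overall. The batch is behaving as intended.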